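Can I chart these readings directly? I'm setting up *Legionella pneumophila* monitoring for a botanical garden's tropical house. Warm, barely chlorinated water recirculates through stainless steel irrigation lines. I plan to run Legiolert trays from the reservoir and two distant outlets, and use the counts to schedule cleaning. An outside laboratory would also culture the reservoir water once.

Check all three locations first, because the reservoir culture cannot vouch for the outlets. False positives can keep filling the trays at one point while another point in the same system gives real positives. That pattern comes from one port on a warm PVC loop treated with copper and silver. Your pipework and flora differ, so treat it as a possibility to test.

Before binning the first trays, randomly select five to ten positive wells from each for *L. pneumophila* qPCR. Ask the laboratory to spike an aliquot with the organism, and to dilute or purify and retest if the spike does not amplify. Repeat whenever a tray is saturated, looks odd or would trigger a shutdown. Don't delay urgent protection of vulnerable visitors while you wait.

If wells are negative with a working spike, that location's count is unreliable, although the pathogen could still be there. Keep confirming its trays and schedule its cleaning from plates and confirmed results. Chart the locations that consistently confirm, with spot checks and a fresh check when conditions change.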